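How can the wrong molecule pass an identity check? I've been reading about hot thiolate, used to remove methyl groups from two sulfurs on a biaryl. It can also eject a sulfur and close a new ring. The methyl signals vanish from the NMR spectrum either way, so the reaction looks successful.

Then there are crystals of a binding protein fused to its target peptide. A kinase is supposed to phosphorylate the target, but probably sometimes modifies the linker, which settles into the binding site instead. A low-resolution map shows an occupied groove either way. In each case the preparation makes an unplanned form, and the check looks at something that both outcomes share.

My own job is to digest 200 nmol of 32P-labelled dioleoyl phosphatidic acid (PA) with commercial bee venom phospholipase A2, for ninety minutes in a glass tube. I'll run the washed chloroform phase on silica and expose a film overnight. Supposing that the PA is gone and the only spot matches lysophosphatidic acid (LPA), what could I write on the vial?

I too would be judging a reactive mixture by a sign that further reaction could leave intact. Vanishing PA is my vanishing methyl signal: it says only that starting material was consumed. The particular hazard with this enzyme is monoglyceride formation, probably from contaminating phosphatase acting on LPA. Monoolein would remain unlabelled in the chloroform while the radioactive phosphate washed away. Writing “200 nmol LPA plus oleic acid” could exaggerate both amount and purity.

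So the film would justify only “crude LPA, containing fatty acid and possibly monoglyceride”. To improve on that, I'll compare aqueous phosphate counts with an enzyme-free control, after removing residual LPA into butanol. I'll also develop a plate in hexane/diethyl ether/acetic acid, 60:40:1, with monoolein and oleic acid standards, and stain it with primuline. I'll take the amount from a phosphate assay of recovered LPA, and drop the monoglyceride warning only if both phosphate release and monoolein prove negligible.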